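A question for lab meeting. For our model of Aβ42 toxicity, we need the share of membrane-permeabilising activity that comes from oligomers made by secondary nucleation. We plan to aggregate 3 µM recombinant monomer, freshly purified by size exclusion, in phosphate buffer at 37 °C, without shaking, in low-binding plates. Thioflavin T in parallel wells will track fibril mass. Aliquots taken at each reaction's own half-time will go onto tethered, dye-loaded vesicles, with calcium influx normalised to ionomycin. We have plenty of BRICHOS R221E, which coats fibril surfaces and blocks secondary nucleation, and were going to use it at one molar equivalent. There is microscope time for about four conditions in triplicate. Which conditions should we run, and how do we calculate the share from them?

Start with the monomer in the well. It can form oligomers on its own, form them on fibril surfaces, or join fibril ends. Fresh purification limits stray seeds, low-binding plastic limits losses, and keeping the plate still limits fragmentation. Thioflavin stays in parallel wells, so it never reaches your vesicles.

Now add BRICHOS. Aggregation slows, but at each reaction's own half-time the remaining monomer and fibril mass are roughly matched, so neither should explain a difference. Primary oligomers have longer to accumulate, however, which could make you underestimate the secondary share.

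Next, pipette the aliquot onto the vesicles, and notice that BRICHOS travels with it. There it might bind existing oligomers, cover damaging fibril surfaces, or protect the membrane. Each would lower calcium influx, and a simple comparison with untreated peptide would credit that drop to oligomers never having formed. Ionomycin corrects for vesicle loading, but cannot separate prevention from masking.

You therefore need a sample in which secondary nucleation has proceeded normally, yet BRICHOS is present during measurement. Adding it just before the assay achieves that, and serves you better than a seeded reaction, which would leave the ambiguity untouched.

Run untreated Aβ42, Aβ42 with BRICHOS from the start, Aβ42 with the same dose added at half-time, and BRICHOS alone in buffer. Use three independent preparations, splitting each untreated half-time aliquot to make the late addition, with matched volumes and brief, equal waits. Calculate the share from normalised influx as late addition minus early addition, divided by late addition minus BRICHOS alone. Your one check is that late addition preserves the untreated activity above background. If it falls substantially, the ratio describes only the activity that escapes masking, and should not be reported as the overall share. I am confident in this comparison, but only moderately confident in the exact percentage, since incomplete inhibition would also push it downward.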